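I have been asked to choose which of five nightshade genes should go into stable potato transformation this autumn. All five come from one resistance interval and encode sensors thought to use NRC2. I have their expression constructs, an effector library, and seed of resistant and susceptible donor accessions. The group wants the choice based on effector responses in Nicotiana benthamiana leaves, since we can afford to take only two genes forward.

A dead spot arises when a sensor activates an NRC helper, and in wild-type leaves that helper belongs to N. benthamiana. A foreign sensor can activate it without any effector. I could therefore favor a gene that seems to recognize everything, or discard the true resistance gene as autoactive. A weaker promoter may not fix this, and adding a donor helper leaves the resident ones in place. I need to be ready to replace them.

First I will grow nrc2/3/4 plants beside wild type and clone the NRCs of both species under 35S. If the nightshade tolerates agroinfiltration, I will screen the library there and keep only effectors that kill resistant but not susceptible accessions.

Next, each sensor goes alone into both N. benthamiana genotypes. Death confined to wild type points to the resident helpers. Any sensor that is quiet and functional in wild type can stay there.

For the others, the crucial step is testing each helper in the knockout, with and without the sensor. I will start with nightshade NRC2, although even a donor helper can cause unwanted death. The one I keep must stay quiet and also support a known compatible sensor and effector.

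Then every test spot in the knockout gets sensor, chosen helper and one effector, starting at an OD600 of 0.2, with scoring at three days. My negative control is sensor plus helper, and my positive is the known pair plus helper. Each hit must give no death with an unrelated sensor and the same helper. Co-expressing sensor and effector in a susceptible donor accession is my fallback.

The evidence for helper replacement is narrow and the mechanism unknown, so each sensor gets its own pilot. I will nominate genes with effector-dependent responses, but recognition does not guarantee protection. Only infecting the stable potato lines will establish resistance.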